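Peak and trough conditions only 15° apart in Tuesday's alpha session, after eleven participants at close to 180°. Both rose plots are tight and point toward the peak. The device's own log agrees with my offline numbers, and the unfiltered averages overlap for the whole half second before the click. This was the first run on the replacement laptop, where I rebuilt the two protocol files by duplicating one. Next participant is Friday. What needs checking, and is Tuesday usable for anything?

Almost certainly both protocols targeted the peak, because the duplicate kept the original's phase setting. Tight clustering shows that tracking worked, and the matching log and overlapping raw averages rule out an offline phase error.

Save Tuesday's files untouched, then compare the two protocols with each other and with the old laptop's versions, if available. Check the target phase first, then channel, reference, filter, latency compensation and marker codes, since those were rebuilt too. If the trough file is correct, check whether the session loaded the peak file twice or an older copy. If the right file loaded, check the field name and angle units, since an invalid entry might revert to a default.

Before Friday, run both conditions through the normal launch procedure using a 10 Hz test signal or a colleague with eyes closed. About 50 clicks each should show means roughly 180° apart and opposite prestimulus averages. Check click latency with a microphone too, because a new laptop can change audio delay without it showing in the log.

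Tuesday can't contribute to the peak versus trough contrast. Record it as a technical exclusion, and rerun the person if your design allows, or replace them. The data remain useful for targeting accuracy, resting measures and an exploratory look at how much your outcome varies between two effectively identical conditions.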